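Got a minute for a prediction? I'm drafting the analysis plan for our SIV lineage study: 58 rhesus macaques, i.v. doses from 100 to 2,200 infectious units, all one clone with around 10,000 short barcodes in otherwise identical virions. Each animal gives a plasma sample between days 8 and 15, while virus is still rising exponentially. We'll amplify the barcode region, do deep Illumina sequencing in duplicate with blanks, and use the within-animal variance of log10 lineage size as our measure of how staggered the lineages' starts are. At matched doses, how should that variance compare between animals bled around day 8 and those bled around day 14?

Let's write each lineage's log size as its growth rate multiplied by the time since it started. If the rate is shared, waiting six days adds the same amount to every log size, moving the distribution without widening it.

Barcode counting grew up on cell and microbial populations with neutral tags and plenty of template. Does our plasma have those properties? First, suppose the tags alter fitness. Their contribution to variance would grow with time squared, roughly tripling between days 8 and 14. Taking a rough growth rate of 0.6 log10 per day, a one-day standard deviation in starts gives a variance of 0.36. To match that by day 14, growth rates would need a standard deviation of about 7%. That is a lot for short tags at the same site in one clone, since any cost of the insertion itself is shared. An occasional odd barcode is possible, and we can spot it because it would be consistently large or small across animals after allowing for its stock abundance.

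Second, we need enough viral RNA. Day 8 plasma contains less, and deep sequencing cannot recover lineages that never entered the tube. If early samples had far fewer templates, we would lose their smallest lineages and understate their variance. After these intravenous doses, however, viraemia should usually be substantial by day 8. We can record template input and apply a common frequency cutoff that both groups support.

We should therefore predict about the same variance at days 8 and 14 at matched doses, with no systematic rise with sampling day. The spread is established early, while lineages are small, and exponential growth carries it forward. We can pool sampling days with dose accounted for, keeping day as a check and remembering that an effective start time includes both delay and early luck in replication.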